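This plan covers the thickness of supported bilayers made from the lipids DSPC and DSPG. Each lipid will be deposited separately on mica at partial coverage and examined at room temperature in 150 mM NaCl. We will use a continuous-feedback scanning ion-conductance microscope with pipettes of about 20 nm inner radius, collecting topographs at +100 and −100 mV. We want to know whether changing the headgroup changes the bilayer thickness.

A pipette stands farthest from a surface of nearly zero charge and comes closer as charge of either sign increases. Bias reversal approximately mirrors this dependence without removing it. On negative mica, a two-polarity average would therefore inflate zwitterionic DSPC by up to several nanometres relative to anionic DSPG, mimicking a headgroup effect. No such average will be used.

Wherever a second bilayer sits on the first, that step will be our preferred thickness, because identical surfaces have identical standoffs. It must leave no trace in the bias-difference image.

Single bilayers will be processed in six stages.

1. Each area will be acquired at both voltages at a 99% setpoint, with a pause of 2–5 minutes after reversal.
2. Flattened, registered images will be subtracted, and the distance between histogram peaks will give Δh = h(−100) − h(+100).
3. Charge contrast will be calculated as σ_lipid − σ_mica ≈ 5.8 Δh, with σ in mC/m² and Δh in nm.
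4. Standoffs d(σ, V) will come from axisymmetric Poisson–Nernst–Planck approach curves covering ±50 mC/m². The model will use each pipette's own geometry, which sets the scale of the correction, and a surface mesh finer than the Debye length.
5. Repeated approaches to exposed mica will be made at both voltages, close together in time to limit drift. Fitting their standoff difference will give σ_mica, expected at a few tens of mC/m² and negative. Adding the contrast will give σ_lipid.
6. Thickness will be reported as t = h(V) − d(σ_lipid, V) + d(σ_mica, V), together with the two raw heights.

Corrected values will be labelled estimates, since the model was validated for inferring charge from known thickness in only a few lipids. We will verify them against stacked steps or atomic force microscopy at about 100 pN. Agreement between corrected polarities is largely guaranteed and will not count as verification. We will allow roughly 1 nm of uncertainty.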